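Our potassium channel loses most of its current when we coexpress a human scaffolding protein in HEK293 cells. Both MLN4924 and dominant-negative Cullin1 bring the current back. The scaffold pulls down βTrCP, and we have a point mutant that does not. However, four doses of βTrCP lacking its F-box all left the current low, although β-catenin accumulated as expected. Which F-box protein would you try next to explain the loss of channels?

I would stay with βTrCP. Your two rescues implicate an SCF ligase, and β-catenin accumulation shows only that the deletion construct works on β-catenin. A dependent target can remain suppressed across an entire dose series. This is documented in few settings, but you can check it genetically.

First, eliminate βTrCP1 and βTrCP2 together and confirm every allele by sequencing. Next, build two stable derivatives, each expressing one paralog. An adaptor can favor one, as HIV-1 Vpu favors βTrCP2.

In each line, divide current density without scaffold by current density with it. If βTrCP is needed, this value will approach one in the knockout and rise again with the relevant paralog. Try several channel expression levels, and keep recording currents, since a restored band need not mean working channels.

Finally, test your point mutant throughout. It should match the normal scaffold in the knockout, unless the substitution disturbs another interaction too. Include dependent and insensitive control targets, and change candidates if suppression survives a knockout that rescues the dependent control.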